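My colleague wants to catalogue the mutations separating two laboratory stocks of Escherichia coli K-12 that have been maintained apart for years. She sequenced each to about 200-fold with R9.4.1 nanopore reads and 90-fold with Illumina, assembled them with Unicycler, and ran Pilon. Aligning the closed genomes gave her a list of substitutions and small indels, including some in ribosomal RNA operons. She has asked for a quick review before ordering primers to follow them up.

The primers should wait until both genomes have been repolished. Her procedure can leave several dozen errors per assembly, which may rival the true differences between such close relatives. The ribosomal candidates deserve particular doubt. Short reads cannot reliably tell repeat copies apart, and this is probably why some Unicycler errors survive Illumina correction.

First, she should take each original Unicycler assembly through a single medaka run, with the model appropriate to her basecaller. Four preliminary Racon rounds are optional and barely matter, but she should avoid Racon afterward. At this point the stocks may seem far more different, since each assembly could hold thousands of errors. Most will be easily corrected homopolymer indels, while the long reads will have had their chance to mend the difficult sites. No mutations should be called from these files.

Second, she should replace Pilon with four rounds of NextPolish, which can bring each genome down to a handful of errors. This replacement is essential, because medaka followed by Pilon can be worse than Pilon alone. POLCA is a reasonable alternative. Polypolish would be worth considering if she wanted only substitutions, but her question includes indels.

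Third, she should finish copies without medaka and examine the sites where the final versions disagree, using both read sets. The benefit has not been established for her organism, and medaka's indels may persist in Illumina coverage dips. If she obtains a HiFi reference for either stock, she can score its assemblies with MUMmer. That requires masking sites with depth or mapping quality below 40, or a second allele at least 40% as abundant as the first, then multiplying separate substitution and indel counts by assembly length over aligned length.

Finally, she should realign the two stocks and order primers for differences that persist and have read support.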